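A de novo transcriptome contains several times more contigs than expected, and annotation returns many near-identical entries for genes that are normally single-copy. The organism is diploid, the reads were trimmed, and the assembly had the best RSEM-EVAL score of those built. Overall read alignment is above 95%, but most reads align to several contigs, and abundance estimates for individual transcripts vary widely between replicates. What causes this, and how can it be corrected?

The likeliest cause is a redundant assembly, favoured by how it was chosen. RSEM-EVAL tends to reward completeness and tolerate heavy duplication, whereas TransRate favours lean, sometimes fragmented assemblies. The extra contigs can be divergent alleles, especially if several individuals were pooled, real and spurious isoforms, or duplicates from merging assemblies. Reads then fit several copies equally well, so their allocation fluctuates between replicates.

To distinguish these, align the contigs from a dozen single-copy genes. Scattered substitutions and small indels suggest alleles, exon-sized gaps suggest isoforms, and identical overlaps suggest assembly redundancy.

1. The scores' preferences vary between datasets, so check your candidates with both, plus BUSCO. Among those with similarly high completeness, take the least duplicated.
2. Collapse alleles and duplicates with CD-HIT-EST, comparing 98% and 95% identity. For merged assemblies, EvidentialGene is usually better because it selects by coding sequence.
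3. Run BUSCO before and after, using one isoform per gene. Duplication should fall sharply with little loss of completeness. If so, accept a worse RSEM-EVAL score. Check known gene families too, since clustering can merge recent paralogues.
4. Requantify with Salmon using --dumpEq, then group contigs that share reads with Corset.
5. Analyse counts at the cluster level, where replicates should agree much better.

If expression is your only goal, the last two steps often suffice. If redundancy remains severe, reassemble from one individual and map all samples to that reference.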